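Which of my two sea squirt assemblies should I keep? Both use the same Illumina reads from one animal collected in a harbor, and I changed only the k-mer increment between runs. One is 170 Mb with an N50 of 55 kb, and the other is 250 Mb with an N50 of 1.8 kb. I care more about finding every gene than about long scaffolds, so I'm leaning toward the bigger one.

Keep the contiguous one, provided it passes a read-mapping check. Bigger need not mean more complete. In diploids with about 1% heterozygosity or more, one tweak can crumble an assembly, padding it by something like 50% with redundant bits while real sequence drops out.

To check, get the expected heterozygosity and haploid size from your raw k-mer histogram. Dividing total read bases by that size gives a rough target depth. Now map to each assembly separately, remove duplicate reads, call SNPs, and divide their number by assembly length.

If the 250 Mb version is padded, it should undershoot on both depth and heterozygosity. Each allele has its own contig, so the caller sees few differences. The sound version should land near your targets. Examine your favorite genes there too, because unusually deep, SNP-rich stretches can be paralogs squeezed together despite a good N50.

Don't try to rescue the larger assembly with a 1 kb filter, which only masks the damage. There is little evidence that safe settings transfer between species, so run another nearby increment and check it likewise.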